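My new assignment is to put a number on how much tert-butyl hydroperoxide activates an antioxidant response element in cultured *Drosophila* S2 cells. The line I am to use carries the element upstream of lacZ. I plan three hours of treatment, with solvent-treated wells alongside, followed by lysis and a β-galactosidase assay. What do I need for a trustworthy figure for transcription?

Normally I would divide treated by control activity, but that could undersell induction. In *Mycobacterium smegmatis*, *ahpC*-lacZ activity understates the mRNA response to cumene hydroperoxide. I can't assume fly cells either share or escape that problem.

So I'll incubate untreated lysate with oxidant or solvent for three hours, including oxidant-only blanks. If activity survives, I'll compare fold changes in activity per milligram of protein and lacZ mRNA, measured by quantitative RT-PCR, in three independent cultures. The enzyme gets used only if it survives and closely matches. Otherwise, my figure comes from mRNA.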